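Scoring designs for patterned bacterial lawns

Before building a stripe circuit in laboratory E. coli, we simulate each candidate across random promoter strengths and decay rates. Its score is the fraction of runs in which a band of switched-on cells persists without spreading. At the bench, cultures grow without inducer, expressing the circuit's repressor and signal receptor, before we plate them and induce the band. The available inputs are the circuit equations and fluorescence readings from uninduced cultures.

1. List the species present before induction. Starting them at zero briefly leaves the switch unrepressed, so background cells can latch on and a workable design scores poorly. Adding slight noise does not reveal this.

2. For every parameter draw, set those species' single-cell derivatives to zero with induced signals off, and solve. This matters most, because each draw has its own resting state. Use a root finder and multiple guesses, as feedback can produce oscillations or several solutions.

3. Assign the solution to cells outside the band, and seed the band in its on state. Leave absent products at zero, and never preload one whose induction is under test, since that would assume the answer.

4. Compare steady on and off levels with their half-maximal constants. Frequent failures among draws on the correct side of every threshold suggest a starting problem.

5. Record scores from both empty and equilibrated backgrounds on matching draws. A severalfold gap is plausible, but support comes from one developmental model. Resting levels are approximate, and beginning closer to the pattern favors success.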